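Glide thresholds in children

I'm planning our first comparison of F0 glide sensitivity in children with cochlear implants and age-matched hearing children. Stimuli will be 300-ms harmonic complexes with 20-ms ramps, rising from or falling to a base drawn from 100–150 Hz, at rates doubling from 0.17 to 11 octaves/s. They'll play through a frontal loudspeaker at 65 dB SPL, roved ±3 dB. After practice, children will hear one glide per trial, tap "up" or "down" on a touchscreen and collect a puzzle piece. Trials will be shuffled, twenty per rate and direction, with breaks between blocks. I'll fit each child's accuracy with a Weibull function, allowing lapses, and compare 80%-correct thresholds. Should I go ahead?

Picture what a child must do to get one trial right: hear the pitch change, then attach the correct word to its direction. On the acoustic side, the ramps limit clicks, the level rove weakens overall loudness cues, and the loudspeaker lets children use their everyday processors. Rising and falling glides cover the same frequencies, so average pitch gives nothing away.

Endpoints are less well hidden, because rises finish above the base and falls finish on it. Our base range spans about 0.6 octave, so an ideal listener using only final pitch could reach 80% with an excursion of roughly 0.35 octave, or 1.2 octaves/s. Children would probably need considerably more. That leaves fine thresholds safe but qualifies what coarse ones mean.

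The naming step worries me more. What will a child who is unsure of the movement take "up" to mean? The obvious candidate is that the sound was high. Roving makes that a poor strategy, but nothing prevents it, so a fall on a high base may get "up" and a rise on a low base "down". Our fastest glides also extend over three octaves above the base, which makes steep falls high sounds overall. They could be mislabelled more often as the rate increases.

Averaged with the rises, those errors would look like a low ceiling, and an 80% threshold near that ceiling would be unstable. Because the bias varies with base and rate, one correction per child wouldn't remove it. We could end up reporting a response habit as poor sensitivity, particularly in implant users who need steep glides.

I'd replace up/down with three-interval odd-one-out: a reference, then its copy and its reversal in random order. All three should share one F0 range, with the base roved only between trials, so that overall height cannot single out an interval. I'd also take thresholds at about 65% correct, clear of the ceiling, and report them as glide discrimination.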